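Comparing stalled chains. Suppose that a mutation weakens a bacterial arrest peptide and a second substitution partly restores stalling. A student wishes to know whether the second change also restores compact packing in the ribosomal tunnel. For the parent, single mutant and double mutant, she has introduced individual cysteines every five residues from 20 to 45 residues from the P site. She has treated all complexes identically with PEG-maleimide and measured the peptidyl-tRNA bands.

Scale each construct to its own exposed plateau, then compare the distances at which labelling falls. Raw percentages mislead because cysteines outside the ribosome react incompletely, to an extent that varies among constructs. A loose chain may top out at roughly a quarter and a compact chain at nearly twice that, making the loose chain seem better buried.

First compute shifted/(shifted + unshifted) after background subtraction. Average the outer positions where the curve is flat, and divide the whole series by that average. Moving inward, record the two positions between which the ratio drops below one half. A curve without a plateau or a floor needs more positions.

Compaction is restored if the single mutant's boundary lies inward of the parent's and the double mutant's moves back out. Their plateau heights need not agree. Absolute boundaries are poorly established across peptides, so include compact and extended standards, and confirm that RNase release exposes protected cysteines. A recovered boundary neither identifies a helix nor guarantees full arrest, which must be measured independently.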